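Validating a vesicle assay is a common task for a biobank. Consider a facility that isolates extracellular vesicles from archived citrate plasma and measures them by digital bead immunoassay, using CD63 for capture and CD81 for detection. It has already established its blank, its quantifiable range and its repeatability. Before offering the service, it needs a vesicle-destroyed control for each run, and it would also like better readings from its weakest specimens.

The natural first choice for the control is Tween-20, on the reasoning that lysed vesicles cannot be counted. Yet the sandwich requires only that both antigens occupy one object. Partial breakup probably yields several such objects per vesicle, so that 15% Tween-20 can almost triple the response. Brief sonication is unreliable for the same reason. Prolonged sonication alone can bring the response close to background, presumably because the pieces then rarely contain both antigens.

To make the control, portion one detergent-free preparation into identical aliquots. Reserve one untreated, and sonicate another for 20 minutes while keeping it cold. Instruments deliver different amounts of energy, so begin with a series at 0, 5, 10, 20 and 30 minutes. Measure the same vesicle input from each, together with a blank. With T, U and B denoting average enzymes per bead for treated, untreated and blank wells, the residual fraction is

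f = (T − B)/(U − B).

Select the briefest exposure at which f levels out near zero. Because damaged epitopes also lower f, confirm when feasible that each antigen remains detectable in its own single-protein assay.

Tween-20 is better suited to the facility's second goal. Test concentrations from 0 to 15%, beyond which there may be no benefit. Leave room for the increase by placing untreated material low in the quantifiable range, below roughly 20% of the upper limit. Assay treated material at equal input and after an additional three- to fourfold dilution. Include blanks and recombinant protein curves at matching detergent levels to detect changes in the chemistry itself. Calibrator vesicles must undergo the same treatment, or the enhancement will be reported as extra vesicles.

Disruption does not provide a negative control for single-protein measurements, and luminal proteins may read several times higher once exposed. The evidence behind these procedures is also modest, and the mechanism unconfirmed. Repeat both series for new antibodies, other vesicle sources or whole plasma, and do not extrapolate to harsher detergents such as Triton X-100.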